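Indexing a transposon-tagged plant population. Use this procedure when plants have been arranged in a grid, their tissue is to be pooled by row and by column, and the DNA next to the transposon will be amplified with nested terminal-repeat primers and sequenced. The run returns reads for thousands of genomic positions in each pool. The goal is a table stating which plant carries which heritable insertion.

1. Sample opposite sides of each plant for the two axes. Agreement between pools from the same tissue cannot exclude somatic sectors.
2. Check the transposon bases beyond the primer and require alignment near the junction, to remove mispriming.
3. Give both ends one coordinate and add their counts. **Keep sites with only one end.** Small efficiency differences compound over PCR cycles, so a real junction can vanish despite great depth.
4. Multiply counts by the mean pool total divided by that pool's total, to make libraries comparable.
5. Set a low floor from background in unrelated pools. Avoid an expected heterozygote count, because real insertions differ by hundreds of times.
6. **Call sites above the floor in exactly one row and one column.** This works because each insertion's recovery repeats across pools. Tolerate even tenfold disagreement.
7. Label single-axis sites probably somatic and ubiquitous sites ancestral. Genotype those in several rows and columns, since their owners are ambiguous.
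8. Measure your own end bias and test progeny, because protocols differ and inheritance is only inferred.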